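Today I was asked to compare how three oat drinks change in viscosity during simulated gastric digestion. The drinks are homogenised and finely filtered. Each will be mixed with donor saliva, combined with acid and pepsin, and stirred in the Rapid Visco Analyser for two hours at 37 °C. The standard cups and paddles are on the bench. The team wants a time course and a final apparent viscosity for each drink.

I first need to decide whether the ordinary cup will mix these samples. It can fail with chewed solids, where a cohesive bolus sits in thin fluid and gets pulled around by the paddle. That is when three thin wall baffles are useful, since they give the lump a stationary edge to break on.

These drinks are homogenised, filtered liquids, however. Stirring in saliva does not turn them into a chewed lump, so there is no bolus to break. I will use the smooth cup and standard paddle as supplied.

I will keep the sample volume, saliva proportion and saliva contact time the same throughout, then add gastric fluid with pepsin and bring each to pH 3. Every run will use the same stirring speed, with logging from the start and triplicates in random order. On the first run I will confirm that the readings lie within the instrument's useful range, since drinks can be thin.

Then I can plot the curves and compare final apparent viscosities in the usual way.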